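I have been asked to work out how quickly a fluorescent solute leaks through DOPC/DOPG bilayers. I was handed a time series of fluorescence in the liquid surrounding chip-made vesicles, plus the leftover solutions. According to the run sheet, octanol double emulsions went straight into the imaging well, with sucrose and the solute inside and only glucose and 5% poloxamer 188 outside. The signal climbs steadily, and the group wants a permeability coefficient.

A quick fit could mistake bursting for permeation. There is no glycerol here, so 5% poloxamer might rupture vesicles as they shed octanol. That ruins preparations in some labs and spares others, for reasons still unknown.

Before fitting, I will remake a little with labeled membranes and impermeant dye, then count filled survivors. If they burst, I will try 0.1% w/v and remeasure. If oil then clings in these salt-free solutions, I can borrow one setup's fixes: confined flow at about 1 mm/s, more lipid or anionic charge, or 2,000 × g for one minute.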